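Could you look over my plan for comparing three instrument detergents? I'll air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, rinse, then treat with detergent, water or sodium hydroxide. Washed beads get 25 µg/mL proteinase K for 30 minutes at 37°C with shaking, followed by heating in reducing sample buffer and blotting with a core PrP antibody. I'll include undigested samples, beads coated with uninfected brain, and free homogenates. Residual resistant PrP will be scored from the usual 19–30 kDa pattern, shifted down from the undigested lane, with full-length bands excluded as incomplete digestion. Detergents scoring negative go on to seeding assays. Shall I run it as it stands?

Detergent carried into the digest could alter proteinase K activity, but washing the beads should keep that effect small. Blotting is much less sensitive than seeding, and loss of resistant PrP does not prove loss of infectivity, but the follow-up assays address that. Water and sodium hydroxide provide reasonable reference treatments.

The scoring rule is more doubtful because it assumes that PrP dried onto steel is digested as it is in suspension. The familiar downward shift requires the protease to reach and remove the flexible N-terminal region. That region is positively charged and binds metal ions, so it could plausibly adhere to the oxide surface, and drying may bury it further within a protein film. The steel may also adsorb some of the protease. Disease-associated PrP could therefore survive digestion intact and emerge at full length when heated in sample buffer.

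Under the proposed rule, that material would be discarded as incomplete digestion. A detergent that leaves plenty of PrP attached, or fixes it more firmly, could then score negative. Free homogenates would shift normally and give false reassurance, since they never encounter the surface. Full-length glycoforms also overlap the upper part of the usual window, making selective scoring awkward.

The uninfected beads can settle the interpretation. If their PrP disappears while infected beads retain unshifted bands, those bands probably represent disease-associated material. If both retain signal, the surface is protecting normal PrP too, and the digest cannot discriminate between them.

Surface protection is not certain, but it is plausible enough that the scoring should change before the comparison is run. Count all PrP surviving digestion, including full-length bands, against identically treated uninfected beads. First check water-treated infected and uninfected beads to establish that the former give a clear signal and the latter digest to background, and only then treat a blank detergent lane as negative.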